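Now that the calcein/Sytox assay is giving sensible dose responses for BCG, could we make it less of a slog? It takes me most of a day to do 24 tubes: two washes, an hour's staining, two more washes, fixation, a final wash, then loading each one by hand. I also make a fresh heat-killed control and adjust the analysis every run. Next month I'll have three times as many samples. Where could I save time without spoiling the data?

Yes, I'd move to 96-well plates and a plate loader, since most of your day goes on handling tubes. All 72 samples will fit on one plate with controls. I'd make the changes in this order:

1. Stain in polypropylene V-bottom plates with a multichannel and one dye master mix. Use 100 µl per well at your current concentrations, with spins of about 2,900 g for 2 minutes in sealed carriers, within their rating. Including 0.05% Tween 80 limits sticking and clumping.
2. Try replacing the five washes with one spin. Stain directly in dilute culture, pellet, resuspend in buffered 4% formaldehyde and read after fixation. Both stains hold up without extra washes in M. tuberculosis, so BCG should be similar, but check in your medium. Young untreated cells should read about 90% calcein-only or better. Restore a wash only if separation is worse without it.
3. Make one batch of heat-killed cells and freeze single-use aliquots. Stain one each run so it still checks the dye, and keep the untreated control fresh and age-matched.
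4. Let the loader collect about 10,000 to 20,000 bacterial events per well, with mixing and a rinse between samples. Without a loader, prepare in plates anyway and transfer by multichannel to cluster tubes, which slip inside ordinary cytometer tubes.
5. Save one acquisition and analysis template, with polygons around the stained live and killed controls, since unstained cells can set the Sytox boundary too low. Use beads to keep signals consistent, and export in batches. Move gates only for a documented reason, and then for the whole run.

Before next month, split one dose response between the old and new methods, including fresh and frozen killed controls. Compare control separation, cell recovery and IC50, and switch if the differences are within your usual variation between runs. If you lose too many cells, spin for 5 to 10 minutes, leave 20 to 30 µl above the pellets or use deep-well blocks.

Keep the staining hour and fixation time as they are, since neither needs your hands. Reading the next morning is another option, once you've checked that the signal survives overnight in the dark at 4°C. Put untreated wells first and last to reveal drift.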